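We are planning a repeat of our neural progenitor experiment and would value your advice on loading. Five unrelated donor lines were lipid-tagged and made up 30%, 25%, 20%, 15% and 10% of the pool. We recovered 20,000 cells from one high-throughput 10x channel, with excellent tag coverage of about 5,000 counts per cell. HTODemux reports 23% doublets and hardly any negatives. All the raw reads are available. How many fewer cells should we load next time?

Change the caller before you change the loading. HTODemux and GMM-Demux can become less accurate at high tag depth, moving more and more single cells into the doublet class. Many of the cells you think you lost may be recoverable.

First, establish what your loading should produce. High-throughput chips yield around 0.4% doublets per 1,000 cells recovered, which makes 8% for you. Multiply by one minus the sum of the squared donor shares to get the portion that tags can see. That is 8% × (1 − 0.225), or 6.2%, far below your 23%.

Second, process the full tag matrix with demux_tags from CellBouncer or with deMULTIplex2. Either is a safer choice above roughly 100 counts per cell.

Third, test whether depth is responsible. Make three random subsets of the tag reads at each of 0.1%, 0.5%, 2%, 10% and 50%. Using one barcode list throughout, plot singlets, doublets and negatives for the old and new callers up to full depth. Look for HTODemux's doublets passing 6.2% and continuing upward as its singlets decline. The effect has not been widely tested, so nobody can give you the turning point in advance.

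Fourth, run several genotype demultiplexers on the expression reads, and calculate each tag caller's precision and recall against their consensus. Doublets that appear only at high depth and carry a single genotype are probably good cells.

Fifth, make sure the replacement has not erred in the other direction, with doublets far below 6.2% or a large unassigned group. Both hashSolo and hashedDrops at confident.min=0.5 can let through half or so of real doublets in lipid-tagged lines, while default hashedDrops can reject most good cells in noisy data.

If you are tied to HTODemux, thin the counts or tighten its threshold, then validate again. Revisit loading or staining only if the excess survives these checks.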